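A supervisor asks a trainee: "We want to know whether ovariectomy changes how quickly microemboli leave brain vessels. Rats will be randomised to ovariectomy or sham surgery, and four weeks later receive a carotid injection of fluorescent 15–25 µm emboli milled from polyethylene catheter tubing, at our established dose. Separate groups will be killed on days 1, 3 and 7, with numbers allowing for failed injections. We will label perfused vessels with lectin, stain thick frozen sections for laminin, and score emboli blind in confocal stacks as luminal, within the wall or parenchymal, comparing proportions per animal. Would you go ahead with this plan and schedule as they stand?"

The first thing I would consider is whether these particles can leave vessels as other emboli do. As I recall it, extravasation has been seen in rodents with clots, cholesterol and plastic microspheres, with the endothelium enveloping the obstruction and moving it outwards. That range suggests the process needs neither a digestible material nor a smooth sphere, so milled polyethylene should be suitable. It also resists fibrinolysis, which prevents any hormonal effect on clot breakdown from masquerading as faster extravasation.

Polyethylene floats and irregular fragments can clump, so delivery could vary. However, you have an established dose and an allowance for failed injections, and both arms receive the same material. Ovariectomy might alter vessel tone and the number of particles retained, but proportions per animal are much less sensitive to that than raw counts, and they keep the rat as the experimental unit.

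Classification could fail if lectin were the only vessel marker, since a blocked segment may receive none and its embolus would appear to lie outside the circulation. Laminin outlines that segment regardless of flow. Frozen sections avoid the heat and solvents of paraffin processing, while thick confocal stacks allow whole particles to be placed relative to the wall. Blind scoring protects the borderline calls.

That leaves timing. Four weeks is ample for ovarian hormones to fall. My recollection is that particles of about this size extravasate over days to weeks in rats, with appreciable movement during the first week, and I am relying on that in judging the schedule. Some may well remain inside vessels on day 7, but comparing rates does not require complete clearance, and the within-wall category captures progress before exit. Days 1, 3 and 7 should therefore sample the period when a difference can show.

None of these risks seems large enough to justify altering the design, so yes, I would go ahead with the plan and schedule as they stand.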